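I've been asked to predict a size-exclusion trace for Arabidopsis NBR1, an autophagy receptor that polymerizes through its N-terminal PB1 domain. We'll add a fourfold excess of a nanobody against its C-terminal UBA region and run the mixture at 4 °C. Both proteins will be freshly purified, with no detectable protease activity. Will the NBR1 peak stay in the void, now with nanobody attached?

Clipping of a long, flexible protein would be the usual concern, but with fresh, protease-free stocks it is unlikely.

What I'm less sure of is the inference from a domain map: one end builds the polymer, the other takes the binder, so the two shouldn't interact. A map shows which part is needed for assembly. It doesn't show that binding elsewhere leaves assembly alone, and if a polymer does break up, each piece may be much smaller than the original even with its binder on board.

For NBR1, that would mean a shrinking void peak and new material further down the trace. Expecting only a gain in mass, I could take the first for precipitation and the second for a contaminant, and throw out the complex.

The precedent is the related receptor p62, where a UBA nanobody can disrupt oligomers despite an intact PB1 domain and shift the protein to about where a PB1 mutant elutes. That rests on a single nanobody with no known mechanism, so for the plant protein it is only a suspicion.

I'll give both outcomes as possible and settle it on the column. Untreated NBR1 and an assembly-defective PB1 mutant will mark the two ends, since globular standards mislead for flexible proteins. I'll titrate nanobody up to an excess over subunits, run it alone too, and collect from the void through its free peak. If gels show full-length NBR1 moving toward the mutant's position, I'll confirm disassembly by counting large particles in negative stain.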